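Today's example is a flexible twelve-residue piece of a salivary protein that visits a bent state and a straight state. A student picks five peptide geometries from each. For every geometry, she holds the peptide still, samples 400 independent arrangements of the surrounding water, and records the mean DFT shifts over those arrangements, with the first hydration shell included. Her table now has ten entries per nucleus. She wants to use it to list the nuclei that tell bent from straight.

Score the table as it stands, with the water contributions left in. For each nucleus, divide the absolute difference between the state means by √[(s_A² + s_B²)/2], where each s is the standard deviation of that state's five entries. A result above 3.29 corresponds to less than 10% overlap for Gaussians of equal width.

When would those waters worry us? They cause trouble when each of a handful of geometries carries just one frozen shell. Accidents of water placement then spread the shifts widely enough to bury the conformational difference, and we do better with a continuum alone. But each of her entries already averages 400 independent shells, which cuts that random contribution about twentyfold. Recalculating without water would remove little noise and would sacrifice her better description of the amide protons.

She should therefore go through all the nuclei, since atom type is a poor guide, and expect most to fail. Laboratories report mixed results with solvent treatments, so check convergence in your own work by seeing whether each half of the arrangements gives the same list.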